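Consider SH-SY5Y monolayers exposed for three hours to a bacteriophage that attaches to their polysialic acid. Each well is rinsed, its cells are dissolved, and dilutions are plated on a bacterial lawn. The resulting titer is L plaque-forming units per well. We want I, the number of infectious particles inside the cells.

Surface phage S also forms plaques, so L = I + S. Identically handled, unlysed cells give U ≈ S. Hence I ≈ L − U, which is reliable only when U is much smaller than L.

We must therefore shrink S. Acid can damage cells yet strip incompletely, and proteases inactivate only partly. Free receptor, however, prevents released phage from rebinding. So incubate three times for five minutes at 37 °C in fresh medium with 1 mg/mL polysialic acid, wash five times with PBS, and then measure L and U.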